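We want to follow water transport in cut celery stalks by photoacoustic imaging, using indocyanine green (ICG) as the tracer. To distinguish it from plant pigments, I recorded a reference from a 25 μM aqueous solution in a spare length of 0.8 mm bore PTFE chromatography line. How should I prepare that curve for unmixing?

The PTFE line matters most. ICG coats it and apparently aggregates, giving more equal bands and a peak perhaps 20 nm redder. Rescan beside water and absorbance-matched copper and nickel sulfates in identical lines. A hollow dye image beside solid sulfate images indicates coating. Multiply background-subtracted means, walls included, by copper's cuvette-absorbance-to-signal ratio at each wavelength. If nickel agrees with its cuvette and ICG doesn't, reject your reference. Test another tube material, requiring a filled image and cuvette agreement. The dye's spectrum inside celery needs separate checking.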